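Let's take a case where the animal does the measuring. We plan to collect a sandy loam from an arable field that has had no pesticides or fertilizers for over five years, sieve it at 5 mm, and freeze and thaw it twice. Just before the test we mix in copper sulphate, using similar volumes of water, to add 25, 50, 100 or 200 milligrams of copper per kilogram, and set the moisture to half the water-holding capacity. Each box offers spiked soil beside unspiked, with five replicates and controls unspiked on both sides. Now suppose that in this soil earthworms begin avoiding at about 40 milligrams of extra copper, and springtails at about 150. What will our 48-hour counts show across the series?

We should find earthworms favouring the unspiked side at 50, 100 and 200 milligrams per kilogram, and springtails doing so only at 200. At 25, both will split roughly evenly, as they will in the controls.

The earthworms' threshold of 40 lies between our first two doses, so we expect a modest shift at 50, possibly hard to distinguish from scatter with five boxes, and stronger avoidance at 100 and 200. The springtails should stay near half and half through 100, since only our top dose exceeds their threshold of 150.

We can attribute these shifts to the added copper salt because both halves share the same soil, preparation and moisture. Whatever copper the field already held is present on both sides, and our thresholds refer to extra copper in this very soil. Forty-eight hours also gives the animals time to explore and settle. Our counts will therefore place the onset of avoidance between 25 and 50 for earthworms and between 100 and 200 for springtails, making the earthworm the more sensitive detector.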